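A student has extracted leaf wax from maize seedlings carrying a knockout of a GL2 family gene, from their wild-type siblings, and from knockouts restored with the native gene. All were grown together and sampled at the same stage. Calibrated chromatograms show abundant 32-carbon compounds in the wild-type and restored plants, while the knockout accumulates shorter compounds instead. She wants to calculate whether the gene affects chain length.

A hasty verdict of "amount only" can miss extension when it comes from galactose-induced yeast, which needs retesting under constitutive expression. These data come from maize itself, so no yeast regime intervenes and the ordinary comparison applies.

Each elongation cycle adds two carbons, so anything derived from a precursor of 32 or more has passed through 30. Assign compounds to their precursor lengths, then calculate f = (moles at 32 or longer)/(moles at 30 or longer). A uniform change in amount cancels. If f falls in the knockout and recovers on restoration, the gene promotes longer wax chains.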